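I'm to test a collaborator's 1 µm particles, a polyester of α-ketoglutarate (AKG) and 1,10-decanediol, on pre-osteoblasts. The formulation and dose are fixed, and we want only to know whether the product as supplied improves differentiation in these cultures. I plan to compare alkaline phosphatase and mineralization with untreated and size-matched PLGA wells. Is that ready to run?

The cells will receive both halves of this polymer. Whenever a carrier breaks down, its structural ingredient can have effects that get blamed on the active one. Here that may well happen: decanediol particles suppress osteoblast differentiation where 1,8-octanediol particles promote it, probably partly through diol toxicity. If I were judging AKG itself, a low reading would mislead me, and if I were designing the polymer, I'd choose the diol for tolerability.

But I'm judging a fixed product, and whatever its diol does is part of its performance. Suppression by any ingredient gives the same correct answer, which is no. I'll run the comparison as planned and report the result for this formulation at this dose.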